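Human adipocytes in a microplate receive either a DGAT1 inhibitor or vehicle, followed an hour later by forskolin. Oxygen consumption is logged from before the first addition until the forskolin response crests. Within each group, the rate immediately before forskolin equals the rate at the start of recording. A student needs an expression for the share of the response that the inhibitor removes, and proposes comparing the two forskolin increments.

Let cells begin at rate B, shift by s during treatment, and peak at P. The forskolin increment is then I = P − (B + s). With a steady vehicle baseline, apparent inhibition is

1 − I(drug)/I(vehicle) = [1 − (P − B)drug / (P − B)vehicle] + s/I(vehicle).

The bracket is the loss measured from the untreated baseline. The last term is false inhibition, which appears whenever a drug elevates resting respiration. Here the rates before and after treatment are equal, so s = 0 and that term vanishes. The student should use 1 − I(drug)/I(vehicle), with group means, as proposed.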